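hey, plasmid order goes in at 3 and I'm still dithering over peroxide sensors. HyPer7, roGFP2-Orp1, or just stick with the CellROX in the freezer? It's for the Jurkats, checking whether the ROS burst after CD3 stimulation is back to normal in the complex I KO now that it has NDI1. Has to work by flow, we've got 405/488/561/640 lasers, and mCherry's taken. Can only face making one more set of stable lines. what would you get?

I'd order HyPer7, untagged with any extra fluorophore and targeted to the mitochondrial matrix. It's more sensitive than roGFP2-Orp1, which matters for a modest CD3 burst, and it's largely insensitive to pH. Get it in a lentiviral vector with an EF1 alpha promoter and a selection marker you haven't used.

NDI1 faces the matrix and may leak electrons there when downstream flow slows, so a normal cytosolic burst could hide an abnormal matrix response. That's uncertain for CD3 stimulation, so compare direction and size with parental cells. The cytosolic version is the better buy if you only need to show that peroxide reaches the cytosol again.

Excite at 405 and 488, collect around 525 nm from each, and take the 488/405 ratio per cell, which rises with oxidation. That leaves 561 for mCherry. Check before ordering that your NDI1 construct carries no GFP and your violet laser has a green filter, often labelled BV510 or AmCyan.

Transduce parental, KO and KO plus NDI1 together, and sort pools with matched, moderate expression. Keep them at 37°C, record a baseline, then stimulate and follow for about an hour alongside unstimulated cells. Finish with 100 µM peroxide to confirm each line responds.

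Matrix roGFP2-Orp1 works on the same lasers and is a reasonable substitute if HyPer7 is unavailable, though it may miss a small burst. CellROX is fine for a pilot while you wait, but it's neither peroxide specific nor ratiometric.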